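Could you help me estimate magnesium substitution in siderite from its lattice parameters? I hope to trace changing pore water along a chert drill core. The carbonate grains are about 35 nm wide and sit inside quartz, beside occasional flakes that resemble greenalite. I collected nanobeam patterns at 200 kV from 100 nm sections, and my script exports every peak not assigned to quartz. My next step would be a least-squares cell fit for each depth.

Patterns like yours form as electrons pass through about 35 nm of carbonate and 65 nm of quartz. Some diffract in both, landing at sums and differences of the two reciprocal lattice vectors. Your script retains those peaks, and fitting them as siderite could imitate a composition change.

Collect again after making the host amorphous, which happens sooner for quartz than for siderite or greenalite. That ordering comes from experience rather than measured thresholds, so confirm it on a grain you can lose.

First calibrate on intact quartz and secure any texture or valence data. Keep an untreated pattern, then spread the beam over grain and host at imaging brightness. Condense cautiously if needed until a 4 Å halo replaces the quartz reflections. Their double diffraction vanishes with them.

Reject grains whose own spots move at fixed tilt or which gain magnetite reflections at 2.97 and 2.53 Å. Fit the rest from several orientations, starting near 3.59, 2.79, 2.35 and 1.73 Å. The shifts will be small, so verify magnesium by X-ray spectroscopy. Label flakes greenalite only when 7.2 Å and the roughly 23 Å superlattice both appear.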